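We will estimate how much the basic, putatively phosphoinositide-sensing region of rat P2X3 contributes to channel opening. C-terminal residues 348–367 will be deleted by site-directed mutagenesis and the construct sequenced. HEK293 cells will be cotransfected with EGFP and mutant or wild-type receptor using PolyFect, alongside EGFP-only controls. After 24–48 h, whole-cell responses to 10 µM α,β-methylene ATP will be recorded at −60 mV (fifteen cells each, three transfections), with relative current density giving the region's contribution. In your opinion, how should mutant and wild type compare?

I start from the fact that whole-cell current multiplies surface channel number, open probability and single-channel current. The ratio reports opening only if channel number stays similar.

Residues 348–367 lie just after the second transmembrane helix and include the conserved YXXXK motif, at about Y353 to K357, which stabilises P2X receptors at the surface. This deletion therefore removes a trafficking signal along with the basic residues.

How much could that matter? Roughly, a wild-type peak of 2 nA at 1 pA per channel means 2,000 open channels. If losing lipid sensing halved opening, I would see 1 nA. A tenfold loss of surface receptors, plausible without this motif, would leave 200 pA with perfectly normal gating. Trafficking could thus swamp the effect being sought, and EGFP would confirm only transfection.

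I expect mutant currents to be very small, possibly indistinguishable from EGFP-only cells, largely because few receptors are at the surface. That reduction cannot be read as the region's contribution to opening. I would instead neutralise individual basic residues while preserving the motif, measure surface receptor by biotinylation, and compare concentration-response curves and sensitivity to PIP2 depletion in mutants that reach the membrane.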